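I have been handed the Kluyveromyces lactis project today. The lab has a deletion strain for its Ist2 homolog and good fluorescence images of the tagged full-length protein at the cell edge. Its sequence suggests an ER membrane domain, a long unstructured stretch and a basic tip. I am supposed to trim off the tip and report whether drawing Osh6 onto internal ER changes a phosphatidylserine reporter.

A quick result could blame Osh6's new address for what is really a broken tether. Baker's yeast Ist2 mislocalizes and seems to aggregate without its tip, while a substitute anchor rescues it, so the linker probably needs both ends held.

I will map this homolog's Osh6-binding region and graft it, with a spacer, onto several dependable ER proteins, an untested approach. I need a nuclear ring and binding-dependent recruitment before reading the reporter. Other labs' results are mixed and this species may differ, so I will also image the trimmed version beside full-length protein.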